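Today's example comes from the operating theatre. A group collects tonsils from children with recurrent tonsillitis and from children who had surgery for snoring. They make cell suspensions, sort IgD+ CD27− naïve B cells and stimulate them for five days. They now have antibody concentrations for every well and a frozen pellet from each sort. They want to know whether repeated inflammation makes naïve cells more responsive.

Sequence the receptors in those pellets first, and compare mutations per sequence between groups. Naïve cells should be essentially unmutated. Memory cells can share this gate, and unequal numbers could mimic greater responsiveness. Rerunning the same markers cannot expose them. In blood, sequencing-based gates can hold roughly a third memory cells, while fluorescence sorts look much cleaner, for unknown reasons. Laboratories disagree, so check your tonsils directly. Consider extra CD20, CD21 and CD24 gates only after finding contamination. They lose cells, have only computational support and leave the disease confounding.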